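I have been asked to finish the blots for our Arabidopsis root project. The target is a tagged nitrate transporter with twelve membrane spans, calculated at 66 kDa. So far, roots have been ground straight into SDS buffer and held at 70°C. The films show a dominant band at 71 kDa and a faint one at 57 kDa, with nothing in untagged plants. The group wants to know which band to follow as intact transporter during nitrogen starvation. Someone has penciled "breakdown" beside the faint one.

Patterns like this can arise in the sample tube. As a multipass protein unfolds in warm SDS, its helices can stick together irreversibly, and most of the signal may end up in a tidy band only about 25% above the monomer. The monomer itself often runs fast because it binds SDS atypically. So the supposed breakdown product could be the intact transporter. Untagged plants cannot settle this, since they would lack a tagged aggregate too, and dropping to 65°C would not necessarily help.

What I need most is one batch of roots prepared two ways.

1. I will grind frozen roots and reserve half. The rest gets thawed with protease inhibitors, cleared of debris and spun at 100,000 g for 30 minutes at 4°C.
2. I will extract that pellet overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, spin again and save the supernatant.
3. An aliquot will stand overnight in reducing SDS sample buffer at room temperature.
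4. The reserved half gets the old hot treatment and the adjacent lane. If that strengthens 71 kDa while draining 57 kDa, the upper band is probably aggregate. These lanes will set my size cutoff.
5. To confirm, I will sample mild extract held at 37°C from 0 to 2.5 hours. An aggregate should accumulate.
6. Only afterward will I try Endo H and PNGase F on mild extract denatured at 37°C, with a mock tube to reveal aggregation during digestion. Aggregates can carry sugars, so a shift does not prove a monomer. Some complex plant glycans also resist both enzymes.
7. I will check the candidate with antibodies to both ends, since real cleavage remains possible, and compare with native transporter if we can detect it.

If 71 kDa survives gentle handling unchanged, it may be a real modified form. The evidence for this spacing is narrow, and handling tests do not reveal what an aggregate contains. For now I will mark both bands as putative and record the extraction conditions.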